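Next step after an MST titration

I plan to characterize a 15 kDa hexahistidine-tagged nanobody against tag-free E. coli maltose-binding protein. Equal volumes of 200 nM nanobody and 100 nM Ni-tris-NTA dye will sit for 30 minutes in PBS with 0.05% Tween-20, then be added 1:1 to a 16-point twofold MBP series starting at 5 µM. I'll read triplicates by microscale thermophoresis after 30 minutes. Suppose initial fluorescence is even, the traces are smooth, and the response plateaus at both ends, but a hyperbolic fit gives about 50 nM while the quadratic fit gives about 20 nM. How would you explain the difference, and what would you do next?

Your two mixing steps leave 50 nM nanobody and 25 nM dye in each capillary. A hyperbolic fit assumes that free MBP equals added MBP, but this much nanobody binds a substantial share of it near the midpoint. Half-saturation occurs at Kd plus half the nanobody concentration, so a Kd of 20 nM predicts about 45 nM, close to your hyperbolic value.

One risk is entering the wrong target concentration. Labeled and unlabeled nanobody both consume MBP, so the quadratic fit needs 50 nM. A partly inactive preparation would shift the estimate, but even 50% activity would only move it to roughly 30 to 35 nM. Interference with the noncovalent label is another possibility, but tag-free MBP should compete poorly for the dye, and even fluorescence with clean plateaus gives little reason to suspect it.

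Ligand depletion explains the difference, and about 20 nM is the better Kd estimate. Next, check that the fit uses final MBP concentrations, then repeat with about 20 nM nanobody and 10 nM dye. Going much lower risks weak signal and dye dissociation, since its affinity for the tag is typically in the low nanomolar range. The midpoint should fall to about 30 nM while the quadratic Kd stays near 20 nM.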